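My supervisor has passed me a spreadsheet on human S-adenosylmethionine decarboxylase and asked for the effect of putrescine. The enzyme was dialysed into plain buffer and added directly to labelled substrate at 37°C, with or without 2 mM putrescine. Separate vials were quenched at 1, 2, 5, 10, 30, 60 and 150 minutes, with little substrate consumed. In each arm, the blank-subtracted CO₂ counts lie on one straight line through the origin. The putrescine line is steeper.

Before dividing anything, I should ask whether these rates represent fully activated enzyme. With the Trypanosoma brucei version, millimolar putrescine seems to take a long time to work, so reactions started with untreated protein can underestimate stimulation. If I had that enzyme, I would warm both arms for roughly two hours at 37°C and add substrate last.

Slow activation would make the putrescine progress curve bend upward, and a line through its late points would cross the time axis after zero. Here the same slope holds from the first minute to two and a half hours, and the line passes through the origin. Activation was effectively finished before the first sample. The control is straight as well, so I see no loss of basal activity to distort the comparison.

I will therefore use the data as they stand. I will fit both slopes, divide the putrescine slope by the control slope, and propagate the fitting errors. I will send back that ratio with the substrate and putrescine concentrations. Preincubation would add nothing here.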